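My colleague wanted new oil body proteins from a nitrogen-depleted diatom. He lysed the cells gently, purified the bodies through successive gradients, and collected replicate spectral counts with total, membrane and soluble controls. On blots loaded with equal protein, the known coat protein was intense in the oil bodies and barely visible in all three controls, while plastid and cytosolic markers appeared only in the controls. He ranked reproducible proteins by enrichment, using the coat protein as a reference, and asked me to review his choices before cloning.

His selection is reasonable, and the blots are the reason. They show little sign of other compartments in the oil bodies and a coat protein concentrated where it belongs.

I would have objected if this were a crude fraction from harshly broken cells, with the coat protein about equally represented everywhere. In such material, contaminating protein may dilute real residents while droplet material spills into the controls. A true resident can then show no enrichment, so high abundance has to be sufficient for selection and the marker's ratio makes a poor standard. His blots show neither the contamination nor the spillover, so he has no reason to reserve constructs for unenriched proteins.

He should go ahead with the enrichment ranking. As with any count data, he should make sure that large ratios rest on more than a stray spectrum or two, and allow some margin below the reference because residents differ. He can then clone the leading candidates and establish their location by imaging each fusion with a neutral lipid stain.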